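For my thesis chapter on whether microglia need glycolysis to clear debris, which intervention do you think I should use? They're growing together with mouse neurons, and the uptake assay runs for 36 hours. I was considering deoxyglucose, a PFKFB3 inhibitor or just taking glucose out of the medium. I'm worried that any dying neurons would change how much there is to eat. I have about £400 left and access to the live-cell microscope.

I'd use 2-deoxyglucose (2DG), but in a short assay with microglia alone and a fixed amount of debris. Your worry is justified: over 36 hours, all three treatments could affect the neurons, and extra unlabelled corpses would compete with your labelled material.

Shake microglia off mixed glial cultures and plate about 20,000 per well in a 96-well plate. Make one batch of freeze-thawed neuronal debris, label it with pHrodo succinimidyl ester, wash well and freeze aliquots. Pretreat for an hour with 0, 1, 2.5 or 5 mM 2DG in 5 mM glucose, then add equal debris and image every 20 minutes for four hours with the drug present. Pilot the debris dose so uptake doesn't saturate.

Measure fluorescence per live microglial cell across at least three independent preparations. Include debris-only wells, a dead-cell stain and 5 µM cytochalasin D as a negative control, and confirm that lactate release falls. Because pHrodo also depends on acidification, check any reduction with a pH-insensitive label. To test digestion, wash off free debris and follow the loss of that label.

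For confirmation, replace glucose with 10 mM galactose, keeping glutamine and pyruvate and using serum-free medium or dialysed serum. Agreement between the two approaches would be much stronger evidence, since 2DG also disrupts glycosylation. Adding 1 mM mannose helps test for that side effect. I'd skip the PFKFB3 inhibitor, as the commonly used 3PO has doubtful specificity and selective ones may only modestly lower glycolysis. Spend the money on pHrodo and a lactate assay, getting quotes first because they could use most of it.

If the co-culture is essential, pretreat the microglia separately, wash, and add them to neurons with labelled debris. Keep that readout to a few hours because inhibition wears off, and count dead neurons alongside uptake.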